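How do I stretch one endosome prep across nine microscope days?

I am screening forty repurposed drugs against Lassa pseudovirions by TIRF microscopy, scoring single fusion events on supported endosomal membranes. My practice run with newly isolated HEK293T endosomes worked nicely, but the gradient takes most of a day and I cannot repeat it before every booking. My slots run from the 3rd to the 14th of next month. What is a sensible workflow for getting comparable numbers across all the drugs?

Most people would put single-use aliquots at −80 °C, as for a binding assay, and that can cost you the whole prep. Thawed endosomes can form abnormal membranes on which pseudovirions dock as usual but fail to fuse. The vesicles have to assemble into a working bilayer, and freezing may interfere with that, although the mechanism is unknown. You could easily end up blaming your particles or acid buffer, or calling false hits.

**Keep the prep at 4 °C and finish within two weeks.** Expect to give up around a quarter of the fusion permissiveness by then.

1. Settle storage beforehand. Tell whoever runs the gradient, and write "Do not freeze" on the tube.
2. Isolate on the 2nd, and make membranes from the refrigerated suspension for each booking. Overruns and biological replicates need new isolations.
3. While the prep is fresh, save an image showing a smooth membrane and measure E = fused particles / docked particles.
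4. At every booking, check smoothness and vehicle E again. Good docking is never enough. If vehicle fusion vanishes, look at the membrane and find out whether the tube froze.
5. Calculate inhibition = 1 − E(drug) / E(vehicle), taking both from that day and prep. Against the fresh value, a useless drug tested at the end could appear roughly 25% inhibitory.
6. Adjust your counts to the day's vehicle E. If it has dropped by a quarter, record 400 docked particles wherever 300 used to suffice. Do not assume a steady decline, and isolate again if the loss grows much larger.

The storage evidence is limited, so treat the quarter as a scheduling guide and never as a correction. It also says nothing about keeping finished membranes. If you ever have to freeze, try a little first and compare its appearance and fusion with unfrozen material from that isolation.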